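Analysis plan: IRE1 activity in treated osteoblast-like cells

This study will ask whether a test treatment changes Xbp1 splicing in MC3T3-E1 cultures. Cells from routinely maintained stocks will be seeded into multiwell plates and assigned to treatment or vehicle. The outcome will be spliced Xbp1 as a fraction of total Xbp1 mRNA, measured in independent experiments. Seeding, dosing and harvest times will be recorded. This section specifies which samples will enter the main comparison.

Eligible cultures will have been seeded at least 24 hours before treatment or baseline collection. Passaging alone induces substantial Xbp1 splicing in this line, with or without trypsin, peaking near 6 hours and returning to baseline by 24. A same-day vehicle control would carry that background too, and the reduced room for induction could understate a treatment effect.

Plating surface and time since plating will be matched across groups. The effect will be calculated as the treated minus the vehicle spliced fraction within each experiment. Any run dosed early will be repeated with the full wait.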